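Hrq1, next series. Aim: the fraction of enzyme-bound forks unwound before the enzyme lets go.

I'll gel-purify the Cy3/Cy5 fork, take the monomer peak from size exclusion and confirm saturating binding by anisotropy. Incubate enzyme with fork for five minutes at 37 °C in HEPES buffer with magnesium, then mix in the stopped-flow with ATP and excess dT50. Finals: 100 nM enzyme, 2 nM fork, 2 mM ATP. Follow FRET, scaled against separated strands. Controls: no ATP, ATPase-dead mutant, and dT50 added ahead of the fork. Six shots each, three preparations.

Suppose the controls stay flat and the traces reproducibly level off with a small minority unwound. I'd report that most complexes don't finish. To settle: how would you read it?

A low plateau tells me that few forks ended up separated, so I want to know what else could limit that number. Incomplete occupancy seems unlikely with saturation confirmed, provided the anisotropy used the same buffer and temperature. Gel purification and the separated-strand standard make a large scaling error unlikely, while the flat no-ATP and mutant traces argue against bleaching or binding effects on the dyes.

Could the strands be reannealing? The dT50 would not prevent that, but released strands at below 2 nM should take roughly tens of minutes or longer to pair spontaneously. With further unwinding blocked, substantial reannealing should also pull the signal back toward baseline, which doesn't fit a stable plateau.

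Does each fork really get only one attempt? A leaky trap would let the spare enzyme bind and inflate the yield, but the flat trace with dT50 added ahead of the fork rules that out. A competitor could in principle also hasten departure. Nothing here points to that, and a trapped yield is in any case reported for its stated conditions.

I also ask whether the order of mixing suits the question. A low plateau can mislead when it is taken as the most a helicase can unwind, since rebinding and different starting conditions may give much more. Your claim is narrower and concerns enzyme already sitting on a fork. That requires loading it first and adding ATP with the trap. Starting with DNA instead would leave no preformed complexes to follow, and fork and trap would simply compete for free enzyme.

I would run the series as written and read it as you do: under these conditions, most preloaded complexes don't finish in one binding event. Report the plateau as a single-turnover yield, along with the fork, mixing order and dT50 concentration.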